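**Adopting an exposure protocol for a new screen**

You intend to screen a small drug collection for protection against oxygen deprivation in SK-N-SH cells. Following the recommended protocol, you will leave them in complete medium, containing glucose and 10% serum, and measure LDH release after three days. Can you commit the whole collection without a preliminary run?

Run a pilot first. Full serum is the right default, since withdrawing it can largely abolish hypoxic injury in this line, but labs differ in what they find. Expose equally seeded cultures to hypoxia or normoxia, with and without serum, and measure LDH at 24, 48 and 72 hours. Scale each condition to its own cell-free blank and lysis maximum, then subtract its normoxic counterpart. If nothing is injured, examine leaks, duration and growth state. Serum-free medium is acceptable if injury there is clear and at least equal. If serum gives more, screen in serum.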